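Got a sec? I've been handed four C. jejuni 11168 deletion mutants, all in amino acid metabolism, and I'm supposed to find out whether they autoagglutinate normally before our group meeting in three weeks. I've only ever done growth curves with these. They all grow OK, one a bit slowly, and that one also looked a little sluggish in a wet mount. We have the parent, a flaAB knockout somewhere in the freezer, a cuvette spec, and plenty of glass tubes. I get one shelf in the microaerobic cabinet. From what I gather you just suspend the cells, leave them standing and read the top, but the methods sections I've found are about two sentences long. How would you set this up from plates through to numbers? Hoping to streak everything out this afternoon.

You have the idea right. I'd compare all six strains at OD600 1.0 in both PBS and Mueller-Hinton (MH) broth with 0.002% Tween-20, reading the top after 2, 6 and 24 hours. Metabolic mutations can partly impair flagella, and such a mutant can settle normally in PBS or plain broth yet lag in the Tween medium. Streak everything today, including the flaAB knockout, which is your poorly settling control.

- Grow on blood or MH agar for about 48 hours, microaerobically at your usual 37 or 42°C. Restreak a sweep onto two or three plates per medium and grow for 18 to 24 hours. Sweeps avoid picking a stray nonmotile variant.
- Harvest gently into each medium, pipette until evenly dispersed, and adjust to OD600 1.0, making about 20 ml per strain in each. For the Tween medium, add 40 µl of 1% Tween-20 per 20 ml of broth. Record the actual starting OD. Give the slow mutant extra plates so that all cells are the same age.
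- Put 2 ml into identical narrow glass tubes, in triplicate for each time point, because sampling disturbs a tube. Mix the suspension as you dispense.
- Cover and stand at room temperature in air, away from vibration and beside the spec if possible. This spares your shelf.
- Without lifting the tubes, slowly remove the top 1 ml and read it in a semi-micro cuvette against the matching medium.

Calculate percent autoagglutination as 100 × (starting OD minus final OD) / starting OD. Expect the parent to clear substantially by 24 hours and flaAB to stay mostly cloudy. Use 24 hours as the main Tween endpoint, since a slow settler can catch up by 48. The early readings may also catch partial defects.

Use this week for a pilot with the controls and the sluggish mutant, adding plain broth for comparison, since Tween may not help with every mutant. Fix the conditions, then do three runs from independent cultures next week. Plot each run's mean as one replicate, and report every medium tried. That leaves week three spare.

Alongside, stab all strains into 0.4% MH agar and measure halos at 24 to 48 hours. Autoagglutination depends heavily on flagella, and 11168 motility is phase variable, so the sluggish mutant could have an unrelated flagellar defect. Slow growth also shrinks halos. If it differs, test an independent clone or complement it before blaming the deletion.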